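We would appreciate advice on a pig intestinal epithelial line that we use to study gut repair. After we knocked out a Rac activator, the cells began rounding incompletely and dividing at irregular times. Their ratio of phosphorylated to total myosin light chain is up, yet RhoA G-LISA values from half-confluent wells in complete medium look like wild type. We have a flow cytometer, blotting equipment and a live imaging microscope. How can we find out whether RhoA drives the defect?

Measure RhoA in G2-enriched cells alongside your usual cultures. Reduced Rac1 signaling may raise RhoA only shortly before mitosis, and your wells contain too few such cells to show it clearly.

1. Pilot the arrests below in both lines. Use flow cytometry for DNA content to choose the shortest exposures giving comparable enrichment without death. The doses are conventional starting points.
2. Plate the lines to reach similar, subconfluent densities at harvest. Keep serum constant, since starving them would remove G2 cells.
3. Schedule three conditions per line to end together. For G2, apply about 9 µM RO-3306 for 16–20 hours. For G1/S, apply 2 mM thymidine for 16–18 hours, release for 8–9 hours, and block again. Leave the third cycling with vehicle.
4. Harvest the G2 wells while still blocked or immediately at washout. Even a short wait can leave one line in mitosis and the other in G2. Nocodazole will not serve, because it collects mitotic cells and may kill your mutant.
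5. Lyse quickly on ice, equalize protein and run the G-LISA. Calculate knockout over wild type separately for each condition, using at least three independent experiments.
6. Blot matched lysates for cyclin E to confirm G1/S and cyclin B1 to confirm G2. Phospho-histone H3 should be low in G2, and cleaved caspase 3 will flag dying cells. Measure total RhoA and your myosin ratio too.
7. Film unsynchronized cells with Y-27632 or 5 µM blebbistatin and score rounding. This guards against effects of the arrest itself. If RhoA is elevated, test whether knocking down its activator GEF-H1 corrects activity, myosin phosphorylation and shape.

Higher activity in G2 together with rescue would support RhoA as a driver, even if the cycling wells still match. The G2 pattern is known from a single kidney model, so check each fraction in case your line differs at another stage.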